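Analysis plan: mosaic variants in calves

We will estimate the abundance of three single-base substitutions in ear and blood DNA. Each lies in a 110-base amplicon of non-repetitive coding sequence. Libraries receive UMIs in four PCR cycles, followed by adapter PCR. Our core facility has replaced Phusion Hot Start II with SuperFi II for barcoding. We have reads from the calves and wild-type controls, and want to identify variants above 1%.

This enzyme change would require fresh stutter measurements if the targets were tandem repeats. There, similar proofreading enzymes can differ about twofold in slippage products, and differences introduced during barcoding persist through consensus. Our amplicons are non-repetitive, so that ranking does not apply. The relevant errors are substitutions, for which fidelity is a suitable guide.

We will therefore accept SuperFi II and analyze as usual. We will build consensuses from families with at least three reads, divide variant families by all families covering each site, and compare that fraction with the wild-type background.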